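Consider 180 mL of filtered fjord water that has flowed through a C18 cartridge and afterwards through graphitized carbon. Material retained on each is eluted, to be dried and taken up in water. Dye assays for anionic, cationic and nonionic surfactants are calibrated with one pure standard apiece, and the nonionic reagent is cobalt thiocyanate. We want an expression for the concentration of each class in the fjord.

A class's recovered amount is divided between two extracts, so it equals C₁V₁ + C₂V₂, with C denoting concentration and V redissolved volume.

Finding C from blank-corrected absorbance assumes that other classes leave the color unchanged. Yet anionics weaken the cationic response, and cationics strengthen the nonionic response. Amounts therefore add, but readings in a mixture need not.

Because C18 mainly yields anionics and carbon mainly yields cationics, leaving the extracts unmixed reduces this interference. Neither is pure, and both hold nonionics, so perform all three assays on each. Only then compute (C₁V₁ + C₂V₂)/180 mL, which excludes material lost during extraction.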